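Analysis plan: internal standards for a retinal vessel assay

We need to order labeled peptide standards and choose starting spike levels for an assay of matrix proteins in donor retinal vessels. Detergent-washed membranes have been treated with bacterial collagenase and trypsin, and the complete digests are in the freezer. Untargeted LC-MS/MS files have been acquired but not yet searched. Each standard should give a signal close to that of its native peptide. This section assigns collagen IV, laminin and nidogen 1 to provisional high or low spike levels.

Collagen IV will join laminin at the high level, with nidogen 1 low. Assuming that collagenase leaves only nidogen-like signal would underestimate total collagen IV roughly fourfold. In whole digests, expect about a sixth of matrix peak area, probably from collagenase-resistant NC1 domains. Because that estimate has limited support, we will first run a tryptic search, calculate 100 × collagen IV area / total matrix area, and check that α1 is about double α2. We will then choose strong peptides, looking first within NC1, and match each spike to its own peptide's signal.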